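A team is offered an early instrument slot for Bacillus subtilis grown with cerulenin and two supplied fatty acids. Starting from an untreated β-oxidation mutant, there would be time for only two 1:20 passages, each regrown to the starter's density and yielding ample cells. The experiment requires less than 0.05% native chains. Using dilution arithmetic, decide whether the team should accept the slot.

Model answer: A rushed preparation raises fears of too little material, but the yield is stated to be ample.

Calculating a residue from dilution is often risky, because it ignores anything newly made. With these cells, clearance and adaptation can take five to eight passages, perhaps because synthesis is not fully suppressed, so arithmetic could never certify a sample as clean.

Here, however, it gives 1/400, or 0.25%, which is already five times the limit. Continued synthesis could only add native chains and push the sample further out of specification. Since even the best case fails, no pilot culture or lipid analysis is needed to make this decision. The calculation is sufficient, and the team should decline the slot.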